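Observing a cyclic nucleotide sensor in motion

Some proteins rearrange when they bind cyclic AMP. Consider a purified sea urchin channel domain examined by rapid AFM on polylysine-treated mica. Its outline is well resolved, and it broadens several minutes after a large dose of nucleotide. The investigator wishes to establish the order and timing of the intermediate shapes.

A support that immobilizes a molecule may also impede its response, so these minutes need not reflect its natural pace. Dynamic imaging calls for the loosest workable attachment. Bare mica is conditioned with 1 M KCl in 10 mM Tris-HCl, pH 8.0, for half an hour and rinsed before protein is applied. Caged ligand is then photolysed during scanning. Molecules drift, but aligning and averaging about ten at each elapsed time recovers their outline. Because the evidence comes from one channel, P2X4, each new protein requires its own comparison of surfaces.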